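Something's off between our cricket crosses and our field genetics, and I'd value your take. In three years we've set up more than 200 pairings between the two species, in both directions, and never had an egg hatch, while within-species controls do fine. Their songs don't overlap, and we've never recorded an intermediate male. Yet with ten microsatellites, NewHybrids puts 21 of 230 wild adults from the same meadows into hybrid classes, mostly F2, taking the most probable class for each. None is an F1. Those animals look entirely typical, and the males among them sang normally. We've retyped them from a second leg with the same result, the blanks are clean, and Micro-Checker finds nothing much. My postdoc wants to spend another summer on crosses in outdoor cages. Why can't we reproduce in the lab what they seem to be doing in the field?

Most likely they aren't hybridising in the field either. F2s require fertile F1s, yet you have no F1s, no hatching and no intermediate songs. Rare F1s would also mainly produce backcrosses. Retyping confirms the genotypes, but not their classification.

1. Misassignment of pure animals is my best bet, and could account for all 21. With ten loci and shared alleles, the F2 class absorbs unusual genotypes, and taking the most probable class hides weak support. Require a posterior of at least 0.9, and compare Jeffreys and uniform priors. Even strong calls can be false, so rerun on subsets and in Structure with K = 2. Treat calls that change as unresolved, since Structure can also miss real hybrids.
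2. One or two loci may mislead through size homoplasy, or your references may miss local variation. Drop each locus in turn and use both local and distant references.
3. Old introgression could have left shared alleles despite complete isolation today, which would take genomic data to establish.

The quickest test is to simulate a few thousand pure individuals with hybridize in adegenet, using allele frequencies from animals identified by song and morphology, including the 21. Analyse them in batches matching your real dataset and original settings. If around 9% come out as hybrids, error explains your result. Offspring from your within-species controls make a good additional check.

I'd hold off on the cages. If strong assignments survive, run ddRAD on the 21 plus 20 to 30 of each species. True F2s should be heterozygous at about half the diagnostic sites.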